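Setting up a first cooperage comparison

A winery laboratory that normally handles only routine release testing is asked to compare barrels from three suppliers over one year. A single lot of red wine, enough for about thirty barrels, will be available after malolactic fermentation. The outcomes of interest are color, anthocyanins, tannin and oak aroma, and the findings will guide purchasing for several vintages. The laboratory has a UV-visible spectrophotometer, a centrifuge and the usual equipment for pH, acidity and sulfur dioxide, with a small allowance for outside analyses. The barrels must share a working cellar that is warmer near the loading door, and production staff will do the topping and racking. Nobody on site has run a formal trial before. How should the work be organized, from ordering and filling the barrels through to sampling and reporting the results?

I would use nine barrels per supplier in randomized blocks, with the remaining wine in stainless steel for reference and topping. Each barrel is one replicate.

- Order the same size, oak origin, seasoning and nominal toast, drawn from several production batches.
- Mix and sulfite the wine in one tank, take baseline samples, and fill coded barrels in random order.
- Arrange nine groups of three, one barrel per supplier, at matching height and distance from the door. Log temperatures at both ends.
- Give production one written routine: top every two weeks, check free SO2 monthly against about 30 mg/L, and rack each wine back into its own barrel.
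- Sample every barrel at mid-depth at 3, 6 and 12 months, before topping. Centrifuge, then measure color, Somers anthocyanins, polymeric pigment, methyl cellulose precipitable tannin, pH and volatile acidity. Practice these assays beforehand, and try pH-differential anthocyanins alongside Somers on year-old barrels. Use that method if it scatters less.
- Spend the outside allowance on final oak volatiles by GC-MS, using three composites of three barrels per supplier, and taste blind.

Decide beforehand what difference would change a purchase. Nine barrels are ample for color intensity but may miss modest tannin differences. For Somers anthocyanins they may reliably detect only differences of about 50%, because the calculation magnifies barrel variation as pigment polymerizes, so give tasting and stable color more weight. Analyze the final results by ANOVA with supplier and block, and report differences with confidence intervals and cost. Repeat with the best two suppliers next vintage before signing a long contract.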